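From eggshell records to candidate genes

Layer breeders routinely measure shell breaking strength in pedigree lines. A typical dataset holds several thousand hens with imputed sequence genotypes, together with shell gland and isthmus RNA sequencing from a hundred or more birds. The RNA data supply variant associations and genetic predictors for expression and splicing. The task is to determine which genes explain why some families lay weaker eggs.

The choice of GWAS statistics largely decides which genes can be found. Because the predictors use allele dosage, it seems that only additive statistics can accompany them. Yet additive coding preserves only about 2q/(1+q) of the chi-square signal from a fully recessive allele of frequency q, roughly a quarter at q = 0.15. For such loci, use recessive statistics with the existing predictors. A haplotype may alter splicing copy by copy while weakening shells only in homozygous hens.

1. Scan the genome three times using a mixed model with a genomic relationship matrix. Code reference homozygotes, heterozygotes and alternate homozygotes as 0/1/2, then 1/0/0, then 0/0/1. Both the minor allele and the tested homozygote should exceed about 0.5% frequency.
2. Merge the recessive scans by taking the lower P value at each variant. Reverse 1/0/0 effects so that all signs describe the alternate allele.
3. Compare the merged and additive scans. Where recessive peaks are stronger, give both S-PrediXcan and colocalization the merged statistics without significance filtering. Loci that fit additively keep their additive statistics.
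4. Run S-PrediXcan on expression and splicing. Its statistic is Z = Σ w·z·σ(variant)/σ(prediction), where w is the dosage weight, z the GWAS score and σ a standard deviation. Use this summary form, because linear regression on each hen's predicted expression remains additive. Set separate Bonferroni thresholds for genes and intron clusters.
5. Apply coloc.abf around peaks with P < 5×10⁻⁸, sizing windows to the line's linkage disequilibrium. Retain significant genes with PP.H4 above 0.8 in either tissue.
6. Add the best colocalized variant as a covariate and verify that the peak vanishes. Plot shell strength and the molecular phenotype by genotype to check inheritance and direction.

Experience with this approximation is limited. Picking between codings overstates significance, and dosage correlations imperfectly describe recessive tests, so check off-peak inflation and never omit colocalization. Some loci will yield several genes or none, and no gain is expected when homozygotes are scarce.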